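A germ-free mouse's caecum, a pouch of the gut, weighs about 3 g when full, rivalling all its body fat. Magnetic resonance scans misread some of the contents as fat, too erratically for a fixed correction, so the fat depots must be weighed directly.

The pellet that calcium brings down from a mild seaweed extract is similarly deceptive. It gets recorded as alginate despite containing other material, and needs a sugar analysis. Both figures are too large because the method admits more than its target.

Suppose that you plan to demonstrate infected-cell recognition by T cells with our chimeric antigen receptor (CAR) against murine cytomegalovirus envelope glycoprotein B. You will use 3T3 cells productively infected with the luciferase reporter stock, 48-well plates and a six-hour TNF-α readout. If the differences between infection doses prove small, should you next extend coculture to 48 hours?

Longer collection gathers more from every source, wanted or otherwise, so it cannot make a mixed signal specific. TNF-α is our scan or pellet, and the unwanted contribution comes from virions accumulating in the medium. A clearer dose response could thus lead you to overclaim cell recognition.

Virions activate this CAR without target cells, although their share of a coculture signal is unknown. Proceed as follows.

1. Plate 50,000 T cells without targets. Add purified virions at zero and 0.5–8 infectious units per cell, and collect at 24 hours. Include irrelevant-CAR, non-transduced and anti-CD3/CD28 controls.
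2. Measure supernatant virus by qPCR, and compare cocultures with virion-only wells at matched genome counts. Do not subtract, since the stimuli may not be additive.
3. Choose the coculture day by staining unpermeabilised targets.
4. After six hours of coculture, divide supernatant luciferase by that from infected wells without T cells. Claim recognition if targets stain and this ratio exceeds the non-transduced control.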